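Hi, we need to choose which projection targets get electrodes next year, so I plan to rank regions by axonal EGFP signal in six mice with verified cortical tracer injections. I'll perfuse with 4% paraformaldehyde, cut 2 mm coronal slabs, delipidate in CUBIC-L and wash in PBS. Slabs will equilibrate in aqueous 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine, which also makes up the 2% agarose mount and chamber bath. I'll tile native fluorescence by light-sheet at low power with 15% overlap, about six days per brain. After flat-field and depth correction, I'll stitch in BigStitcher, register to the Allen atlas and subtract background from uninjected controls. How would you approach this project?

Your ranking depends on an axon giving the same signal whenever it is imaged. A mouse brain yields roughly six or seven 2 mm slabs, so six days means about a day per slab. If they enter the medium together, the last soaks around five days longer than the first.

That medium contains roughly 4 to 5 M urea and over 1 M antipyrine, with little water. Fixed EGFP tolerates urea fairly well, and triethanolamine keeps the pH favourably alkaline, but antipyrine-rich media can dim fluorescent proteins over days. I cannot give a rate for this mixture, but an illustrative 10% daily loss would leave the last slab at about 60% of the first. Imaging front to back could then favour striatum over midbrain or pons consistently in all six mice. Low laser power would not prevent this chemical loss, and flat-field correction, depth correction and uninjected controls would not recover it.

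Photobleaching concerns me less, because each region is illuminated for a small fraction of the run. Index mismatch should be small with the same medium in tissue, mount and bath, assuming the chamber is covered as usual. Delipidated 2 mm slabs are thin enough for your depth correction to be credible, and atlas registration should absorb moderate swelling.

I would keep the pipeline with two precautions. First, hold slabs in PBS and stagger their equilibration and mounting, so each has the same exposure before imaging. Second, before committing the six brains, image a spare labelled slab briefly at intervals across that exposure and imaging window, against a stable fluorescent standard, to measure any remaining loss and correct tiles by acquisition time. I am only moderately sure that fading will be substantial, but it could reorder closely ranked targets while looking entirely reproducible.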